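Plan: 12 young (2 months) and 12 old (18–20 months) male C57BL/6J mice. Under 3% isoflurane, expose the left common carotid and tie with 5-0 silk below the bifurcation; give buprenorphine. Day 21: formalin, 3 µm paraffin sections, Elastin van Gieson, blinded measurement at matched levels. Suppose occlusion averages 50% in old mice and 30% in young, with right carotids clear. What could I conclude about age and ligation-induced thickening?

If this result misled me despite clear right carotids, where would the error be hiding? The right side is never dissected, so it cannot show whether exposure and handling themselves cause thickening. To explain the gap, though, handling would have to produce substantial lesions, preferentially in old mice, at the levels measured. Gentle exposure leaves flow and the endothelium largely intact and mainly causes a local adventitial reaction, whereas ligation stops forward flow along the whole vessel. I would expect handling to contribute far less than 20 percentage points. A sham group would measure that contribution, but its absence doesn't undermine the age comparison.

I also wonder about the denominator. Percentage occlusion can rise because the vessel shrinks as well as because the intima grows. For the same intimal area to give 50% rather than 30%, the area inside the internal elastic lamina would have to be 40% smaller in old mice. That seems unlikely, since older carotids generally start out at least as large, and the Elastin van Gieson sections will show it directly. Matching levels already deals with the steep lesion gradient away from the tie.

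So I would conclude that old male C57BL/6J mice develop greater neointimal narrowing than young males 21 days after ligation, with the clear right carotids arguing against pre-existing age-related lesions. I would report absolute intimal and medial areas alongside the percentages, distinguishing any thrombus. The result supports an age-related increase in the response to ligation, without identifying its mechanism.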